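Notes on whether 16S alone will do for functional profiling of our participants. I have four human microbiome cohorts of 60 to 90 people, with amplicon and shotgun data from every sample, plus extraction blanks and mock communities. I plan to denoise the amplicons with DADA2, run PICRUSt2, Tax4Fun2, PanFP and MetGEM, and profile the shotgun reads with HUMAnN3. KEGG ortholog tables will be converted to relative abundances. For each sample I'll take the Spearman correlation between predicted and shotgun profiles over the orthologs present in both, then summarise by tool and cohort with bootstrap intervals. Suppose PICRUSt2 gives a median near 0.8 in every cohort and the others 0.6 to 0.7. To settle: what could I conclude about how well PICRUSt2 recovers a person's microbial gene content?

The meaning of 0.8 depends on what a prediction containing no information about the individual would score. Across several thousand KEGG orthologs, abundances span roughly four or five orders of magnitude. Ribosomal proteins and central metabolism sit near the top in everyone, while specialised functions sit near the bottom. Between people sampled at one body site, most common orthologs differ by perhaps twofold or threefold.

Those two spreads can be set side by side. With a rough standard deviation of 1 log unit among orthologs and 0.3 among people, the shared pattern supplies 1/(1 + 0.09), or about 92%, of the variance within a profile. One person's shotgun profile would then correlate with a stranger's at around 0.9. The statistic is nearly saturated before any personal information enters, so a prediction could reach 0.8 while getting every difference between participants wrong. Bootstrap intervals, blanks and mock communities would not reveal this.

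Keeping only orthologs present in both tables adds a second problem. Missed genes and falsely predicted genes both disappear from the score, although they are central to recovering gene content. Each tool is also judged on a different set, which could contribute to a gap of 0.1 to 0.2.

The result would therefore show that PICRUSt2 reproduces the general ranking of shared gene families, but it would not establish recovery of a particular person's gene content. Mismatched samples will probably score almost as well. The useful test is to shuffle participant labels within each cohort and body site and measure how far matched pairs exceed that baseline, also comparing against the mean shotgun profile of the other participants. Each ortholog should then be correlated across people, using a common ortholog set with zeros retained and false presences and absences reported. Those results, for the functions of interest, would decide whether 16S alone will do.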